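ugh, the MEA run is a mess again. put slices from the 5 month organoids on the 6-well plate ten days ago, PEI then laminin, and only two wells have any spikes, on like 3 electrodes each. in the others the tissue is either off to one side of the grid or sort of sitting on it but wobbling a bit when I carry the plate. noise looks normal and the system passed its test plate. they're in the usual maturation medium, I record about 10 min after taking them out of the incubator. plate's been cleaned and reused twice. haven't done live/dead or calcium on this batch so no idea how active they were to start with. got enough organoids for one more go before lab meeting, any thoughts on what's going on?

Most likely it's poor contact. Tissue that wobbles or sits off the grid won't give spikes, because neurons need to be within tens of microns of an electrode. Check whether your few active electrodes lie under firmly stuck tissue, which would support that.

For the last go, in priority order:

- Hold the slices down. Centre each, remove nearly all the medium, add a few microlitres of laminin or Matrigel on top, and leave humidified for about an hour before slowly refilling. A harp or weighted mesh is even better. Then use gentle half changes.
- Use a new plate if possible, since reuse can weaken coating. Apply 0.1% PEI for an hour, rinse four times, dry, then add 20 µg/mL laminin.
- Plate 1 to 3 hours after cutting. Slices from older organoids can fail to stick to coated glass after days of floating. MEAs may differ, but check whether your last batch waited.
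- Encourage activity by moving the intact organoids gradually to supplemented BrainPhys over a week, starting now. Record at 37°C with CO2 after 10 to 15 minutes of settling, ideally a day after feeding.

Before cutting more, run calcium imaging and live/dead on a couple of the wobbly slices. Activity points to contact, alive but quiet points to medium or maturity, and widespread death beyond the usual necrotic core points to slicing or organoid health.

If lab meeting is under two weeks away, I'd record acutely, with fresh slices recovered for an hour in oxygenated ACSF and weighted onto the grid. Calcium movies make a good backup.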